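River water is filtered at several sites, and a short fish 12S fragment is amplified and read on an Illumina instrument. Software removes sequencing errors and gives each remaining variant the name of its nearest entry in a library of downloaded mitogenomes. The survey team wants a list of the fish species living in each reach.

A library entry arises from two separate acts: someone names a fish, and someone assembles its sequence. A mistake in either can attach species A's name to species B's DNA.

The software measures only distance, d = differing sites / compared sites. A read from B therefore gives d = 0 against that entry and is called A. Zero passes every distance cutoff, and deeper sequencing merely repeats the call. If B has no correct entry, there is not even a tie to raise suspicion.

Two requirements follow. First, the name needs outside support. Since only the amplicon enters d, extract exactly that region from each mitogenome and build a bootstrapped maximum-likelihood tree with several independently identified vouchers per species. Suspend entries that fall away from their namesakes until verified, remembering that some may be real lineages.

Second, the right answer must be available. List the catchment's plausible fishes, check each for coverage of this fragment, and sequence vouchers where it is missing.

Then reassign the variants, leaving names provisional wherever gaps remain or species share the fragment.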